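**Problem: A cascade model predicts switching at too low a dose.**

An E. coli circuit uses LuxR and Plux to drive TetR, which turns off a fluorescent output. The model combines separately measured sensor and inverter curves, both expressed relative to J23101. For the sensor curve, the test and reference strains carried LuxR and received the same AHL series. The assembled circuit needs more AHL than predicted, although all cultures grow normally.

**Likely cause:** LuxR plus AHL can repress J23101 without slowing growth. Dividing by dose-matched references then exaggerates the sensor's output, by severalfold at high doses.

**Fix:** Average S = (dF/dt)/OD over exponential growth, using background-subtracted fluorescence and optical density. Divide the sensor's S at every dose by the S of the solvent-only reference, then rerun the model.

**Check:** Evidence for this effect is limited, so measure J23101 with and without LuxR, each with and without AHL. Look for a drop that requires both while a PlacIQ control holds steady.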